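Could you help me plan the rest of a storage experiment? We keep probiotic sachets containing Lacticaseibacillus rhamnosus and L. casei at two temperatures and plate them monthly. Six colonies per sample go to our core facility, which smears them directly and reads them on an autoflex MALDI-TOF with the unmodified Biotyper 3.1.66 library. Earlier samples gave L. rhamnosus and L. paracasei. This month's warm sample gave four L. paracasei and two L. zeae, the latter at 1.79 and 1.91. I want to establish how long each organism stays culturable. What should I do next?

Don't record a loss of L. rhamnosus yet, because your two L. zeae colonies are probably that species. L. casei looks like the natural candidate, being the closest relative and having just one library spectrum. However, directly smeared L. rhamnosus often lands on L. zeae at 1.7–2.0 despite its thirteen entries. Your facility uses the preparation and library with which this happens.

1. Open the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but your scores are lower.
2. Respot both isolates with 70% formic acid to try for better spectra.
3. Make L. rhamnosus your first PCR target. This is the decisive step, and the primers must be known to exclude L. zeae and L. casei. Include L. rhamnosus as the positive control, and L. zeae, L. casei and L. paracasei as negatives.
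4. If the DNA is amplifiable but tests negative, run L. casei and L. paracasei assays, followed if necessary by housekeeping gene or genome sequencing.
5. Confirm positives with an independent assay. Sequencing 16S can support L. rhamnosus, though it barely separates L. casei from L. zeae.
6. Compare with the label. It supports L. rhamnosus, and your L. paracasei is plausibly the organism sold as L. casei.

You also need more than six colonies before calling anything absent. For 95% detection of a species making up a fraction p of colonies, pick ln(0.05)/ln(1−p) at random, which means 29 when p is 0.10. At each time point, run PCR on pooled plate growth and on the powder. A positive in the powder alone suggests scarce or nonculturable cells.

The evidence for this miscall comes from a single laboratory, so let the confirmations show that it holds on your instrument before editing any names. Check again if the facility updates its library or adopts full extraction.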